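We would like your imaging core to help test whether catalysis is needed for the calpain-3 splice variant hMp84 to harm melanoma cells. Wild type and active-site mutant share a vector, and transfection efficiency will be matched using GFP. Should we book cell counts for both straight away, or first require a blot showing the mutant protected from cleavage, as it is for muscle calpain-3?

Unequal delivery would be the common objection, but your GFP matching covers it.

The second option makes an enzyme's intactness the proof of its inactivity. Yet a dead protease can still be chopped up by live ones, to an extent that depends on its form and its host. With your variant in melanoma cells, that checkpoint would probably stop a useful experiment by making the mutation seem ineffective.

Book the counts. Both versions of hMp84 leave considerable full-length protein and similar fragments in these cells, probably because other proteases cut them, while cell loss and detachment come almost entirely with the wild type. Include empty vector, and we will count attached and floating cells at 24, 48 and 72 hours. Blot at 24 hours to confirm expression, as wild-type protein can disappear from attached cells by 72. Verify the mutant's inactivity with a substrate, and let it proceed even if its fragments match.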